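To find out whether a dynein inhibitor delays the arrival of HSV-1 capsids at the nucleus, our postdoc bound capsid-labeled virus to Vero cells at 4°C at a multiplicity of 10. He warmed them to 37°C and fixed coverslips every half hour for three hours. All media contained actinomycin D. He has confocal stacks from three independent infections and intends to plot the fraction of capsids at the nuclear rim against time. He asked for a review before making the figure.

Images like these arise as virions held at the cold cell surface enter on warming and release capsids, which travel along microtubules to nuclear pores. Each fluorescent spot carries label that came in with the inoculum, and its position reflects entry and transport.

A shared start does not guarantee shared timing further on. Viral gene expression begins at widely differing times, apparently in large part because of events inside the nucleus. When bulk samples must represent distinct expression stages, it helps to warm to 39°C and raise the multiplicity to about 20.

Here, actinomycin D blocks transcription throughout. There is no expression onset to vary, and no newly made capsids can join the count. Cold binding controls the start of the very process being measured, so his dose and temperature are appropriate. He should analyze the existing images in the ordinary way.

1. Code the files so that scoring is blind to treatment.
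2. Outline each cell and nucleus, and define a band of fixed width around the nuclear edge.
3. Detect capsids with one threshold for all conditions within an experiment, set against background fluorescence.
4. For each cell, divide the capsids in that band by all of its capsids. This allows for differences in how many particles each cell received.
5. Average those fractions for each time and treatment within each infection. The independent infections are the replicates.
6. Plot inhibitor and vehicle curves with their variation, and compare the times at which they reach the same rim fraction. If the treated curve never gets there, report that without extrapolating.
7. Check that treated cells have not rounded up, which could place capsids near the nucleus by geometry alone.

A later rise would support delayed nuclear arrival, and the infections do not need repeating under different conditions.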